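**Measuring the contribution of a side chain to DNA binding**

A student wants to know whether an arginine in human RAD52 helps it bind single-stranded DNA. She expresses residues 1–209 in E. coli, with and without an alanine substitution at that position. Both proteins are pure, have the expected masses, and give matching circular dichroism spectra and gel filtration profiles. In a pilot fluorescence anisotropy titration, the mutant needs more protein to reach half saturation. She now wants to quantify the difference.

Titrate the two proteins side by side under identical conditions, keeping the labeled DNA well below the lower Kd. With too much probe, the midpoint mainly reflects the amount of DNA and can conceal a difference in affinity.

Direct comparison is appropriate here. It can mislead with full-length RAD52 and deletions within its C-terminal region, which may contain different proportions of open rings and more weakly binding closed rings. Laboratories differ on how often such mixtures occur, so anyone using those longer constructs should check them by cation exchange and electron microscopy. Residues 1–209, however, constitute the isolated N-terminal domain, which gives only closed rings. The student is already comparing the same form and can proceed without a separation.

1. Measure both protein concentrations by absorbance at 280 nm. Express them in the same units, dividing the subunit concentration by eleven if reporting rings.
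2. Prepare twofold dilutions spanning well below to well above each pilot midpoint. Keep the probe, buffer, salt and temperature constant, and include a sample containing probe alone.
3. Read the anisotropy at two times to confirm equilibrium. Check total fluorescence too, since a change in brightness on binding requires a correction.
4. Fit r = r₀ + (rmax − r₀)P/(Kd + P), where P is the protein concentration, r₀ is the anisotropy of free probe and rmax is that of bound probe. If binding appreciably depletes the free protein, use the quadratic binding equation. Inspect the residuals for systematic departures.
5. Repeat with independent preparations, and report each apparent Kd with its uncertainty, together with the ratio of mutant to wild type. If the mutant never approaches saturation, give a lower bound.

A reproducible rise in Kd, with folding and assembly preserved, supports the ordinary conclusion that the arginine contributes to ssDNA binding by this domain.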